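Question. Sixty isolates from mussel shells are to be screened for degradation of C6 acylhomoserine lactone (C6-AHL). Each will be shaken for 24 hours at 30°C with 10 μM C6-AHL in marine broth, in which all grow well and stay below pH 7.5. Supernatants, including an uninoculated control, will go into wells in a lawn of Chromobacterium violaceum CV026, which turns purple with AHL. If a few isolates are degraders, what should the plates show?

Model answer. Activity is read as a missing signal, which misleads whenever the liquid can abolish that signal unaided. Seawater-based R2A and casamino acids media do this, for unknown reasons, so isolates grown in them all look positive unless they are pelleted and assayed in phosphate-buffered saline.

These isolates, however, grow in marine broth, which can support the assay, and the cultures do not become alkaline. The incubation can go ahead in the broth. Expect purple halos around the uninoculated control and most isolates, and score the few with reduced or absent halos as candidate degraders.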